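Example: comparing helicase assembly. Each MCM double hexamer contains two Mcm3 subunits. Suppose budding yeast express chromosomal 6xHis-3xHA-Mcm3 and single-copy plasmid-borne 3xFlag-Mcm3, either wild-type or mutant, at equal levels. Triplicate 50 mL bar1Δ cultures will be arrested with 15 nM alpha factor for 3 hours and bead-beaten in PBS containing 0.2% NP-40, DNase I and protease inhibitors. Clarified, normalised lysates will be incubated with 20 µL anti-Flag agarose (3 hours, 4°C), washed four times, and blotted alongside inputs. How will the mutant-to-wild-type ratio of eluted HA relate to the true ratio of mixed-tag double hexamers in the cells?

A single MCM hexamer contains only one Mcm3, so HA recovered through Flag should require two hexamers to be joined. Alpha factor holds the cells in G1, when double hexamers are loaded but not yet activated. Flag–Flag and HA–HA complexes go uncounted, but you are asking only about the mixed ones.

One concern is incomplete DNA digestion. DNase I needs divalent cations, and plain PBS leaves it dependent on what the cells supply. Surviving DNA could tether separate Flag and HA complexes, or carry them into the pellet. However, bead-beating shears chromatin, and yeast origins are typically tens of kilobases apart, with few double hexamers at each. Tethering should therefore be a minor contribution, and both it and pellet losses should scale roughly with loading in each strain. It would matter mainly if the mutant accumulated on DNA as unpaired hexamers.

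Another concern is rearrangement after lysis. Free hexamers do not readily pair without loading onto DNA, and loaded double hexamers withstand nuclease and much higher salt than this, so little should form or fall apart at 4°C. A mutation that specifically weakens the interface between hexamers could cause extra loss during washing, but nothing you describe indicates that.

Competition from free Flag-Mcm3 could also distort recovery if the beads were saturated. Roughly, though, 20 µL of resin binds around ten micrograms, while these cultures should supply about a microgram or less.

The eluted HA ratio should therefore approximate the true ratio of mixed-tag double hexamers, so a mutant that forms half as many should give about half the signal. Quantify within the blot's linear range, subtract a no-Flag control and confirm comparable Flag recovery. Adding a few millimolar MgCl2 is a cheap way to make digestion more dependable, and a G2/M-arrested sample will show the signal floor when little MCM is loaded.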